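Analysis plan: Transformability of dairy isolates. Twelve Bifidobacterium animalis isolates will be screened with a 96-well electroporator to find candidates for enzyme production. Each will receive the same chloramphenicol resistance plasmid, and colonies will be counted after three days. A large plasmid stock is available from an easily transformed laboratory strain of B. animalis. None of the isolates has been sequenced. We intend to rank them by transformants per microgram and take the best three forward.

The primary ranking will use plasmid prepared in dam⁻ dcm⁻ E. coli. Restriction–modification systems differ within species, so the laboratory strain's methylation could lower yields below those of unmethylated DNA and distort the ranking. Because the frequency of this penalty is uncertain, we will test both sources at equal mass in triplicate wells, using one cell batch per isolate and no-DNA controls. Efficiency will equal colonies divided by the product of micrograms used and fraction plated. The existing stock will be adopted for an isolate only if it beats unmethylated DNA in that isolate.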